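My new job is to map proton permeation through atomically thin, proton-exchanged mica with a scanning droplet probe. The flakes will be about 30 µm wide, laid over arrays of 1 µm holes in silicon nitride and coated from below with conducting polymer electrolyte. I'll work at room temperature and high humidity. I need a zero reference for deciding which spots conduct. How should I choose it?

Supported mica is convenient, but it is continuous with the mica over the holes. If a permeable sheet puckers, the space below may connect a supposedly dead area to a live one.

Any wrinkle reaching the polymer could therefore put signal into my reference. I'd set the threshold too high and miss weakly conducting spots.

Monolayer hBN can show real current along such wrinkles over intact substrate, probably carried through trapped water. Evidence is scant even there, so in mica I can only suspect it and check. I'll image height and adhesion by atomic force microscopy after coating, following ridges out to neighbouring holes, and overlay the current. If channels operate, supported activity should follow the connected ridges, and I won't label it leakage. Either way, my zero will come from flat supported mica, with the whole droplet clear of wrinkles and rims.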